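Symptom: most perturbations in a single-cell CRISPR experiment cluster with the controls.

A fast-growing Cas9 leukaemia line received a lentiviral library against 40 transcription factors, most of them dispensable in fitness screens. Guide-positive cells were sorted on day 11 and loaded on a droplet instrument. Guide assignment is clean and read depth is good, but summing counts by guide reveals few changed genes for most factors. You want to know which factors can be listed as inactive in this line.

List none as inactive yet. In a dividing, edited pool, a large response can be present on days 3–5 and gone by about day 7. Cells with working protein may outgrow the knockouts, or the knockouts may compensate. A dispensable score excludes neither possibility.

Capturing a guide also does not prove that a cell is null. If a fraction f is null and a target changes r-fold in those cells, summed counts change about (1 − f + fr)-fold. A fourfold decrease reads as a 30% drop at f = 0.4, and under 8% at f = 0.1.

The remedy is to collect earlier.

1. Pilot several factors on days 2, 3, 4, 5 and 7, with controls from each day. Allow about a day for guide expression, plus time for the old protein to decay.
2. At every collection, measure frameshifts or protein loss. Divide the guide-positive fraction by that in a parallel culture lacking Cas9.
3. Load the full library on the first day with a reproducible signature, before dropout. If you cannot pilot, use day 4 for non-essential factors and day 2 for essential ones.
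4. Include three guides per factor, replicate transductions, non-targeting guides and safe-locus cutting guides. For bulk follow-up, eight replicates of a few hundred sorted cells are workable. Accept FDR below 0.1 and absolute log2 fold change above 0.2.
5. Confirm that fold changes correlate between guides, adjacent days and an independent run.

Fading with declining frameshifts suggests selection, whereas fading with continued protein loss suggests compensation. Even early hits may be indirect.

Evidence for this window is narrow and laboratories differ, so let the pilot test it in your line. Stable proteins or slower division will shift it. Meanwhile, label the day 11 negatives as inconclusive, because an earlier response may have been missed.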